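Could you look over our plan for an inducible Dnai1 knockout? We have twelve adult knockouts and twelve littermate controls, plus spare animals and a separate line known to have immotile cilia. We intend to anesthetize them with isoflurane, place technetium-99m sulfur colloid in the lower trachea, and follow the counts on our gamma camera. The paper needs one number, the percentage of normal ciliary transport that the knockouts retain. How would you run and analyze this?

Euthanize each mouse before you deliver the tracer, and image immediately. Quiet breathing under anesthesia pushes mucus toward the mouth, enough for a mouse with motionless cilia to clear at roughly four-fifths of the normal rate. Once breathing stops, that clearance falls to about zero, while healthy cilia keep most of theirs.

Subtracting the live rate of your immotile line would not rescue the original plan. Airflow adds little when cilia work and dominates when they fail, so the groups share no constant background.

1. Give a ketamine/xylazine overdose, leaving the airways intact. Confirm death and proceed with the same minimal delay every time.
2. Keep the body horizontal and at 37°C throughout.
3. Place subcutaneous radioactive alignment markers. Slowly deposit about 150 nL of colloid, about 10 µCi, near the tracheal bifurcation.
4. Start imaging within about 30 seconds and record for 15 minutes, with the stomach out of view.
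5. Calculate percent cleared as 100 × (1 − remaining counts/initial counts).
6. Fit the initial slope, since clearance slows later. Five minutes usually works, but confirm the window from your control curves.
7. Report 100 × knockout slope/control slope, using euthanized animals for both.

Results from different laboratories are mixed, so pilot this with your spare animals and use that variance to check your group size. Euthanized controls should approach their live rate, roughly 8–11% per minute depending on the site. If they are much slower, look for cooling, delay or cannula damage. Your known immotile line should clear almost nothing after death.

If total clearance also interests you, add a separate breathing group with standardized posture and anesthetic, and record each breathing rate. Deep isoflurane slows breathing and can change the apparent deficit.

Finally, restrict your claim to large-airway transport. An intermediate value is not known to be proportional to the ciliary function remaining.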